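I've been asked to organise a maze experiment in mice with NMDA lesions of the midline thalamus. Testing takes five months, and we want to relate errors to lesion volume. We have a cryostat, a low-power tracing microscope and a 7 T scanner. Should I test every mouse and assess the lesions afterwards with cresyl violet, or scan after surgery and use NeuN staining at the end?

Either way, I'd be inferring lost neurons from a border in an image. When a signal also reflects the tissue's reaction to injury, that border can shift as the reaction develops and subsides, even if the number of neurons stays the same.

Cresyl violet shows glia along with neurons. In rat thalamus, low-power tracing can capture only about half the lesion, and less after months, probably because gliosis recedes. If mice are similar, I'd blame their errors on much less damage than they really have. The scan can err the other way, since it shows oedema. At 7 T in rats, the T2-bright region can be at its largest by one hour, averaging five times the final lesion. It is nearly absent after vehicle or a failed infusion, though, so it could save months of wasted testing.

I'll take the second route. Labs' results are mixed and mice may differ, so I'll first compare one-hour scans with histology in a pilot that includes vehicle controls, staining adjacent sections both ways. That should show whether a cutoff can identify failures. Final volumes will come from outlining the neuron-free zone, gliosis included, on every fourth 40 µm NeuN section from a random start, and multiplying the summed area by 0.16 mm.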